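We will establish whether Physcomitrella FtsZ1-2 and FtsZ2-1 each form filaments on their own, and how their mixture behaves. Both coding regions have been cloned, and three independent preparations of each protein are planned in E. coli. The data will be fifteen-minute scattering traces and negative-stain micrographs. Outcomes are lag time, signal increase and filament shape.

Buffer choice governs whether these outcomes can be interpreted. Both proteins aggregate at neutral pH and at elevated KCl, so neither Arabidopsis protocols nor stromal conditions will serve as our template. Sodium inhibits them, so all pH adjustments will use KOH.

1. We will remove the predicted transit peptides, 86 residues from FtsZ1-2 and 42 from FtsZ2-1, and express cleavable N-terminal His₆-SUMO fusions by autoinduction at 22–25 °C.

2. Lysis and purification will use 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Tag cleavage will include 0.5 mM GDP.

3. The best gel-filtration buffer for each isoform is uncertain. We will exchange aliquots into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, centrifuge, and adopt whichever leaves more protein dissolved.

4. **Every assembly reaction will use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.** We will monitor 7.5 µM total protein at 350 nm and 25 °C, adding 5 mM GTP after a baseline. Mixtures will contain 3.75 µM of each isoform, and each reaction will have a control lacking GTP.

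5. After 5–10 minutes, samples still containing glycerol will be adsorbed to grids for 30 seconds, washed three times with water and stained with 2% uranyl acetate.

6. A rising trace will count as assembly only if filaments appear with GTP and are absent without it. Lag and signal increase will be summarized across preparations.

We expect straight bundles from FtsZ1-2 and thinner, mostly curved filaments from FtsZ2-1. Single isoforms should show a lag. Slow reactions will not be pushed by lowering pH or adding potassium, because either causes precipitation. Our report will state that these conditions are workable but not a proven optimum, and that the rates may not apply in chloroplasts.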